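Pelleting extracellular vesicles is intended to rid them of unloaded fluorescent oligonucleotide before they are given to cells. At small scale, almost all their signal may vanish as well, probably through poor recovery. More generally, a step designed to remove interference can remove the evidence, leaving an unrepresentative sample.

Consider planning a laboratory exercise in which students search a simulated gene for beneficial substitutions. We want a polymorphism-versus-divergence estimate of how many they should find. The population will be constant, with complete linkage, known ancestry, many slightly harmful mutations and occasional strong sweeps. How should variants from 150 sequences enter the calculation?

The tempting cleanup here is to exclude frequencies above 75%, removing beneficial variants. But that also removes harmful hitchhikers, just as the spin takes wanted signal. Their fixations then pass as adaptive, and students hunt for too many. With 200 synonymous substitutions, a polymorphism ratio just 0.05 too low adds ten false ones.

Set the window according to the prevailing process. Compute non-synonymous/(synonymous + 1) for variants under 15% and for those at 15–75%. When the former is clearly larger and sweeps occur, as expected here, use every unfixed variant at 15% or more. When they are alike and protein variants pile up near fixation, clonal interference favours the narrower window. Background selection can make both underestimate badly, so tabulate both and compare them with the simulator's record before setting the exercise.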